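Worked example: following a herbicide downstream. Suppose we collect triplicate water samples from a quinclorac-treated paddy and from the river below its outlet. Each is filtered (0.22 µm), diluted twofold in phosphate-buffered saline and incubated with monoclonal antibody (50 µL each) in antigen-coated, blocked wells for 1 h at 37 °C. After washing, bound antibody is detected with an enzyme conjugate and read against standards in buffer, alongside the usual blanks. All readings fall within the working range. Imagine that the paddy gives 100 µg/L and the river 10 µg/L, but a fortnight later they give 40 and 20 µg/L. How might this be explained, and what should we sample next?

The likeliest explanation is that quinclorac is draining from the paddy into the river. Next, sample the outlet water and the river upstream and at several distances downstream, all on the same day, recording flow at each point.

Quinclorac is a fairly persistent weak acid that is mostly anionic near neutral pH, so it travels readily with water. Might filtration have discarded much of it on suspended particles? That would require strong sorption, whereas this anion binds weakly, so the filtrate represents the water well.

The paddy's 60% fall could reflect drainage, dilution by irrigation or rain, seepage, plant uptake and some degradation. The river's doubling fits greater discharge from the field, although lower river flow or other treated paddies could contribute. The two changes need not balance, because the volumes of water differ.

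Multiplying concentration by flow gives the load at each site. If the upstream load is small and the outlet accounts for the increase below it, this paddy is the main source.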